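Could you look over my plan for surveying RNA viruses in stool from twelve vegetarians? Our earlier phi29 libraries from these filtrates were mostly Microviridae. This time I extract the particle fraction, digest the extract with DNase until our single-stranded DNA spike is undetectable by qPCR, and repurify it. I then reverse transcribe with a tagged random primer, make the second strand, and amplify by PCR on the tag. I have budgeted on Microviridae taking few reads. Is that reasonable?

Yes, keep that budget. Microviridae become a problem when total nucleic acid from enriched stool goes through tagged reverse transcription and straight into PCR. They can then dominate as much as after phi29, possibly because reverse transcriptase copies their single-stranded DNA and leftover primer supplies the second tag.

That requires their genomes to reach the reaction. You digest DNA after extraction, when capsids no longer protect it, and you confirm the digestion with a single-stranded spike. The template that filled your earlier libraries has therefore been removed.

Proceed as for any RNA virome. Process an extraction blank with the twelve samples, and choose depth for the RNA viruses you want, allowing for ribosomal reads. Trim the tags, remove host and ribosomal reads, and assemble. Map to your contigs together with a gut virus catalog and RNA virus references, then summarize by family and genome type.

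Recovery with tagged primers varies between labs, so check the family table from your first batch as usual. You need no extra depth for Microviridae.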